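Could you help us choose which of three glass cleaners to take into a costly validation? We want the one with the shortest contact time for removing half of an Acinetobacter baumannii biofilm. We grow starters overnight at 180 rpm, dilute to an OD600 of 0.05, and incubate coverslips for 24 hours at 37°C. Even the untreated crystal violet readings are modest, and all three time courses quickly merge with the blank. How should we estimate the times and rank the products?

I would regrow the biofilms from unshaken starters before ranking anything. Your curves have little distance to fall, and fitting cannot recover differences lost in background. Starter history persists through OD adjustment, and static cultures give much heavier biofilm on glass at 24 hours.

Grow fresh colonies in low-salt LB at 37°C for about 24 hours without agitation, keeping vessel and volume constant. Mix at harvest and dilute directly to 0.05. Stand 18 mm coverslips in 3 mL per well of a 12-well plate for your usual incubation.

The improvement for your strain is uncertain, so begin with at least three independent starters each way, of equal age. Divide the blank-corrected static signal by the shaken one, and confirm that a halving would clearly exceed the scatter.

Then test every cleaner and contact time from each static starter. Calculate the fraction remaining as (treated − blank)/(untreated − blank), and interpolate where each curve crosses 0.5, adding shorter times if necessary. Choose a winner only if its lead holds across cultures. Keep your earlier runs separate, and assess killing with another assay if it matters.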